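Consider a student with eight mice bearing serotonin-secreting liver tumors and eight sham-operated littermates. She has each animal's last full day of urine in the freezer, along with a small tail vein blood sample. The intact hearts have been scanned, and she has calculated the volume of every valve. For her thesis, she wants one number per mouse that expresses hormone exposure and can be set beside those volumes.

Use the natural logarithm of urinary serotonin divided by creatinine. The choice follows from the hormone's route through the body.

Serotonin leaving the liver reaches the right valves and then the lungs, which remove much of it. Tail blood lies downstream and may look normal. Sampling upstream means piercing the heart, so urine is the practical alternative.

Patients are assessed through 5-HIAA, formed by way of monoamine oxidase. Mice also glucuronidate serotonin, which may explain why their 5-HIAA can barely move as valves thicken, although that link is unproven. Unconjugated urinary serotonin needs neither conversion and can rise severalfold.

Its concentration equals the amount excreted in 24 hours divided by urine volume. The same holds for creatinine, so dividing one by the other cancels volume. A logarithm then turns fold changes into differences:

y = ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

Thus exp(mean tumor y − mean sham y) gives the fold increase. Plot y against each right valve's volume. Findings vary among laboratories, so test this reasoning by assaying 5-HIAA alongside serotonin.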